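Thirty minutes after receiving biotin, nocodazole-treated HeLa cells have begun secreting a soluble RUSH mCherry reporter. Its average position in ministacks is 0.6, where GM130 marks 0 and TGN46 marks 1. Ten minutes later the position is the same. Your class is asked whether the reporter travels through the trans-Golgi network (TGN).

Question 1. Does 0.6 establish bypass?

No. A split of 40% cis and 60% TGN produces that mean too.

Question 2. What should you do next?

Prolong the chase to an hour or more, perform immunogold electron microscopy at 30 minutes, and blot cells and medium using a furin-cleavable reporter.

Question 3. What would support passage?

You need late TGN46 overlap, distinct cis and TGN gold peaks, and only cleaved reporter secreted while cellular reporter stays mostly intact. Reports from different laboratories conflict, so check all three yourself.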